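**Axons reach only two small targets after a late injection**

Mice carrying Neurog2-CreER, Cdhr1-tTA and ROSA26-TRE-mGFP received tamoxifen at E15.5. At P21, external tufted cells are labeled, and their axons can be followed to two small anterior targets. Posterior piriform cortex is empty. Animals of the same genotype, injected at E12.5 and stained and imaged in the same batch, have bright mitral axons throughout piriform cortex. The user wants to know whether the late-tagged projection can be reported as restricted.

Yes, report it as restricted. An empty target misleads when the reporter cannot display the neurons that supply it, as happens with TRE-tdTomato-sypGFP in main bulb mitral cells. That possibility calls for a positive control and a second reporter. Here, the E12.5 animals already show that this reporter reveals mitral axons under the same processing. Their absence after E15.5 induction therefore supports little or no mitral tagging, and no extra cross is needed. Map the two targets as usual, and state the reporter, dose and injection day.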